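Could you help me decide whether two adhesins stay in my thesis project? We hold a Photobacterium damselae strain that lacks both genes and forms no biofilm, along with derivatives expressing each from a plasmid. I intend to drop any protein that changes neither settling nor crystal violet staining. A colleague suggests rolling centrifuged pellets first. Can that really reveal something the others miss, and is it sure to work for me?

Yes, it can. In at least one such strain, either of two trimeric autotransporter adhesins slows pellet dispersal while both your assays show nothing. If your proteins or strain differ from those, only running it will tell.

Pellet expressing and empty-vector cultures at equal density, leave the liquid in place, and roll at 33 rpm, sampling supernatant OD600 over 120 minutes. Check that fully resuspended totals agree. Call a slower rise resistance to dispersal, because tighter binding between cells hasn't been demonstrated. Keep any protein that lags consistently across three independent experiments.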